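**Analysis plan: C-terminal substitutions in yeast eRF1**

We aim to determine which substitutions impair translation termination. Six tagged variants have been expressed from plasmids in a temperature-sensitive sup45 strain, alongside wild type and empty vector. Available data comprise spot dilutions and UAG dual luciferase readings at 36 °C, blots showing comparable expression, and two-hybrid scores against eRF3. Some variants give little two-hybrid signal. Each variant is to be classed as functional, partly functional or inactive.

Assign the classes in cells from which chromosomally encoded eRF1 has been removed. Warming the strain may leave inactive eRF1 that still occupies eRF3. A weakly binding variant would then be excluded where wild type is not, exaggerating its defect despite comparable expression. The existing data therefore cannot establish an intrinsic defect even at 36 °C. Nor can the two-hybrid scores, since a variant with no signal may support good growth.

**Host.** We will place chromosomal SUP45 under doxycycline repression. Scoring will begin only after a blot resolving tagged from untagged eRF1 confirms depletion. Everything else depends on this.

**Constructs.** Both hosts will receive the same plasmids, including, if available, a partly defective variant with normal binding, whose score should hold steady. Variants that already rescue well will stay in the panel. Where a protein forms dimers or larger assemblies with itself, resident copies can prop up a variant that cannot work alone.

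**Temperature.** Depleted cells will be grown at both 30 °C and 36 °C to expose any heat sensitivity of the variants themselves.

**Activity.** Reporter assays will be repeated after depletion, as competition would distort them along with growth. Percent read-through equals 100 × (firefly/Renilla with UAG)/(firefly/Renilla with the sense control).

**Decision rules.** Hosts will be compared at 36 °C. Improvement confined to weak binders will suggest competition, to be tested by restoring the temperature-sensitive protein and looking for the defect to return. Impairment that persists or first appears after depletion will be attributed to the variant.

**Limits.** Support for competition is qualitative, and laboratories disagree on the direction of bias, so we will measure its direction and size for each variant. Interim reports will describe weak rescue as poor complementation in the temperature-sensitive background and list competition as a possible cause.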